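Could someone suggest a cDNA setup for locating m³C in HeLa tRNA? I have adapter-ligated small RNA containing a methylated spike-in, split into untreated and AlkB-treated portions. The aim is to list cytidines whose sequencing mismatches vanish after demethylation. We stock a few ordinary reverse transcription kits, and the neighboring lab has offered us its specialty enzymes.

Most people would borrow HIV-1 RT or RT-1306, assuming that an M-MuLV enzyme will stall. However, low fidelity and m¹A bypass are unreliable guides to m³C. Start with ProtoScript II, which tends to stall less than HIV-1 RT and yields abundant C-to-T changes.

Use the kit buffer, 1 mM dNTPs and 10 mM DTT. Give your tRNA an hour at 42 °C and another 16 at 35 °C. Optimized buffers might favor the HIV enzymes, so judge any alternative on your spike-in, counting mutated read-throughs as a share of all reads reaching the site, stops included.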